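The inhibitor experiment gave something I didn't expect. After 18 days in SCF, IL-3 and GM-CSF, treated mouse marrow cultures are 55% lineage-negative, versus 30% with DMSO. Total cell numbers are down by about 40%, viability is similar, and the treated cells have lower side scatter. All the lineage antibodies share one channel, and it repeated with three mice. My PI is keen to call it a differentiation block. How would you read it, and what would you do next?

I'd read it as fewer lineage-positive cells, with a block still unproven. For every 100 cells in DMSO, you have 30 Lin-negative and 70 Lin-positive. The treated culture has 60 cells, of which 33 are Lin-negative and 27 Lin-positive. So the Lin-negative number has barely changed, while Lin-positive output is down about 60%.

Reduced proliferation or survival of the myeloid cells would do that, and similar viability on day 18 doesn't exclude earlier death. A block remains possible, but Lin-negative needn't mean immature, since in these cytokines many may be mast cells. These can also bind antibodies nonspecifically despite Fc block and appear Lin-dim, so having fewer or less granulated mast cells could itself raise your Lin-negative percentage. The lower side scatter could reflect that or fewer granulocytes, so compare it within each population.

Start by reanalysing your files that way, checking whether the lost cells were Lin-bright or dim, and plotting absolute numbers per mouse. Then split the cocktail into CD11b, Ly6G, Ly6C and F4/80, add c-Kit, FcεRI and CD34, and sample around days 4, 8, 12 and 18 with counting beads, EdU and annexin V. For each condition and day, gate on the full panel with matched isotypes replacing the lineage antibodies, since an FMO misses nonspecific binding. If FcεRI-positive cells stain with the isotypes, titrate in heparin alongside the Fc block. Harvest the adherent cells too, and make cytospins for Giemsa and toluidine blue.

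The deciding experiment is to sort Lin-negative, FcεRI-negative cells from both conditions, wash out the drug, and plate equal numbers in methylcellulose and liquid culture. More colony-forming cells per original culture, with maturation resuming after washout, would support your PI. Confirm that with an unrelated inhibitor of the same target. Until then, I'd write "reduced output of lineage-positive cells", provided the gate holds up.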